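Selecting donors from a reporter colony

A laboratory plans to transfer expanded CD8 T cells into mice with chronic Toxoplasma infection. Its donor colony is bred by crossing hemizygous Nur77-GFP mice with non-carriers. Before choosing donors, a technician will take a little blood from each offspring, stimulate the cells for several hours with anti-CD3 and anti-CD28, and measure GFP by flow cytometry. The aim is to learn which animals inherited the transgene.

GFP is the appropriate readout for this screen. It becomes unreliable for a different question, namely whether expanded CD8 cells have met antigen during a week in a chronically infected host. With Toxoplasma, lymph node donors can then show similar GFP whether or not the antigen is present. Recognition in that setting is judged by division-dye dilution against the same nodes from parental-strain infection.

Here the technician supplies a strong stimulus and asks only whether the reporter is present. T cells from carriers turn on GFP within hours, and those from non-carriers cannot, so neither dye nor infected controls are needed.

Split each sample into stimulated and unstimulated wells, and include a known carrier and a known non-carrier. After about four to six hours at 37 °C, stain for viability, T cell markers and CD69, which confirms activation. Gate on live T cells and set the GFP boundary using the stimulated non-carrier. Repeat any sample that fails to activate. Select as donors the mice whose stimulated T cells are clearly GFP-positive.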